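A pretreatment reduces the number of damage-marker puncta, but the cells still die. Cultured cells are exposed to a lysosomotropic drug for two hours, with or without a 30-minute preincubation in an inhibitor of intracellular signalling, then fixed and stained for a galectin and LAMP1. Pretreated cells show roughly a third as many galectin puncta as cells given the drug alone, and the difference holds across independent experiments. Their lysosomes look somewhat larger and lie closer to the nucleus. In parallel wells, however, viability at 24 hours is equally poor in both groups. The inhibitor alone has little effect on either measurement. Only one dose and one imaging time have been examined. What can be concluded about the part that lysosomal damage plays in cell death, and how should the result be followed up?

The result leaves the role of lysosomal damage open. The remaining damage may suffice to kill, damage may merely be delayed, or the drug may kill by another route. Enlarged, clustered lysosomes could also merge puncta and lower the count.

First reanalyse the images for the fraction of galectin signal on LAMP1 structures and the percentage of positive cells. Then run a drug dose series with and without inhibitor, measuring puncta and death at about 1, 2, 4, 8 and 24 hours. Confirm leakage by release of preloaded 10 kDa dextran, since galectin recruitment itself might be impaired. If you stained galectin-8 and the inhibitor affects Ca²⁺, also score galectin-3, because galectin-8 recruitment can need local Ca²⁺, though this is uncertain for drug-induced damage.

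Protection at lower doses suggests saturated killing, while puncta that catch up indicate delay. Unchanged death despite sustained suppression of leakage favours another route. Rescue by E-64d would implicate cathepsins, unless the drug, like LLOMe, needs them for activation.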